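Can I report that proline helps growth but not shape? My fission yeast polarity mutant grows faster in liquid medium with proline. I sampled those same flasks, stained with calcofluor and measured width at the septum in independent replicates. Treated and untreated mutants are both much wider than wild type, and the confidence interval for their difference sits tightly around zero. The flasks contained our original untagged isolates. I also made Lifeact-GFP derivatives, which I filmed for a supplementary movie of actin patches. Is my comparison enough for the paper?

Best answer: Your widths came from untagged isolates, and the Lifeact strains supplied only the movie. That matters because Lifeact-GFP alters actin dynamics and can partly correct a mutant's shape. When the measured cells express it, treated and untreated groups may both start partly rescued, which can hide a benefit. Morphology then needs comparing with and without the reporter.

Your measured cells never contained it, so it cannot explain your result. They are also clearly defective, leaving room for improvement, and you established the growth benefit in the very flasks you sampled.

Go ahead with the ordinary analysis. For each biological replicate, subtract mean treated width from mean untreated width. Report the average difference and its confidence interval, using cultures as the units of replication, and show wild type for scale. You can write that proline improved growth without detectably reducing width in this strain under these conditions. Label the movie as coming from tagged derivatives. You need no additional reporter controls to support the statement about width.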